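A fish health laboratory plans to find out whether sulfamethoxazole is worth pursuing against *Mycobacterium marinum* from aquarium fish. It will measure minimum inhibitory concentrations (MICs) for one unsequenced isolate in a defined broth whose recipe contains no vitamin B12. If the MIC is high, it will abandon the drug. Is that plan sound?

**What could the plan miss?**

In *M. tuberculosis* with defective MetH, the B12-dependent methionine synthase, B12-free broth can hide sulfamethoxazole susceptibility that emerges in macrophages. For this fish isolate, that is only a risk.

**How can the laboratory check?**

It should compare MICs without B12, with B12, and with B12 plus 1 mM methionine, requiring drug-free growth in each. A MetH-intact strain guards against overstating activity across the species.

**What should decide the matter?**

The comparison should, because B12 can also raise resistance in other species. If nothing shifts, keep the usual broth. If the MIC falls, test both strains in macrophages before abandoning the drug.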